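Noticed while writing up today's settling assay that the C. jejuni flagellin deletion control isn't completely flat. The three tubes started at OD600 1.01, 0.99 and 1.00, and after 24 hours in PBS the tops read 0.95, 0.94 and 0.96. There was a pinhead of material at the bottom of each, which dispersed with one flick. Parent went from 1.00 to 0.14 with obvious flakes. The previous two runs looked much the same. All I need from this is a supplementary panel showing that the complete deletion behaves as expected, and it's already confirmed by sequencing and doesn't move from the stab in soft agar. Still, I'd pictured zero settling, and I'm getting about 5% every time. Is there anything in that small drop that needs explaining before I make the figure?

No, that is how a flagellin deletion should behave. Even cells that don't agglutinate sink a little over 24 hours, and a pinhead that disperses with one flick fits ordinary sedimentation. A reproducible 5% drop against the parent's 86% with flakes is a clear negative, and with the sequencing and soft agar results you need no further controls.

For the figure:

- Plot the percentage of starting OD600 remaining at 24 hours (about 95% and 14% today) on a 0 to 100 axis, without subtracting the small drop.
- Show each run's mean as one point, giving three independent experiments per strain.
- Give the buffer, temperature and time in the legend, and describe the mutant as "remaining largely in suspension, with no visible agglutination".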